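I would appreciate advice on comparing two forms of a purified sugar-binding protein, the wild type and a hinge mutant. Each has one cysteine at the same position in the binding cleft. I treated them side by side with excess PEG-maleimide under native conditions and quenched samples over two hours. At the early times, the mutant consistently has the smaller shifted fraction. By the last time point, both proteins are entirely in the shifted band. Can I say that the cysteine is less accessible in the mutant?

Most people would compare the early shifted fractions and read less labelling as less access, and that is appropriate for your samples. It becomes misleading when constructs have different labelling ceilings, as can happen with nascent chains on ribosomes, where even emerged cysteines label only partly. A low value may then reflect the ceiling, and each construct needs its own exposed baseline. Both of your proteins shift completely, so they are already on the same scale. You need neither a positional scan nor any rescaling.

Subtract background, calculate f = shifted/(shifted + unshifted), and plot f against time with your replicates. Compare the proteins before either approaches completion. If you want one number for each, fit f = 1 − exp(−kt), check that the curve describes the points, and report the ratio of the rate constants.

You can then say that the mutant's cysteine reacts more slowly, consistent with reduced accessibility. Keep the statement local to that site, and bear in mind that nearby charges also influence thiol reactivity.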